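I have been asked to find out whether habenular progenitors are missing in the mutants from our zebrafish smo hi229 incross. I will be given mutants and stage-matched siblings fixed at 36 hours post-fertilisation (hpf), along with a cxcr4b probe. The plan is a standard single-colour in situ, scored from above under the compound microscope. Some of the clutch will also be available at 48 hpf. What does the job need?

My first thought is whether anything could make a mutant look falsely normal. That can happen at 28 hpf, when cxcr4b marks a pair of patches near the midline even in smo mutants. They are likely to belong to the pineal, and the habenulae themselves offer only a few left-sided cells at best, so it is easy to score the wrong thing.

But mine will be 36 hpf embryos. By then wild types have strongly labelled lateral habenular domains that I can score apart from the pineal. The ordinary stain answers the question, and I have no reason to add a second colour or a time course.

Here is what I will do.

1. I will take mutants and siblings through hybridisation together, with the same probe mix and colour development time, so that handling does not create a difference.
2. I will look at the siblings first. They must show the lateral domains before a blank in a mutant means anything. They are already matched for stage, which deals with delay.
3. I will check each mutant for cxcr4b in the eye. Paler staining is acceptable, but an embryo with unstained eyes cannot be scored.
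4. I will mount the embryos dorsal side up and record each habenular domain as normal, reduced or absent, without counting pineal signal.
5. I will tally those grades by genotype. This allele leaves nearly all mutants without habenular cxcr4b at this age, so the contrast should be easy to see.
6. I will stain the 48 hpf embryos for brn3a, checking the tectum to see that the reaction worked, to learn whether habenular neurons are missing too.

I will word the result as presence or absence of expression, since the stain does not tell me whether progenitors never arose or arose and disappeared. The plan is sound, and I will run the single-probe in situ as proposed.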